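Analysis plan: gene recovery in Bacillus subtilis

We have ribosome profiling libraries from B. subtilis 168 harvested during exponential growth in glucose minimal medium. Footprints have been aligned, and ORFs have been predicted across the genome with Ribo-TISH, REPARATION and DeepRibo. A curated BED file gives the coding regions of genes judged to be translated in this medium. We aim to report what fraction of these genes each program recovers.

A gene will count as recovered only if it and a single same-strand prediction each cover at least 70% of the other:

`bedtools intersect -u -s -f 0.7 -r -a translated.bed -b calls.bed | wc -l`

Sensitivity is this count divided by the number of curated genes. A shared stop codon will not suffice, because Ribo-TISH often reports short fragments inside bacterial genes, and in-frame fragments end at the gene's own stop. We will also report results at `-f 0.01` and `-f 0.9`. If sensitivity falls steeply as the threshold tightens, we will inspect the lost genes for truncated calls.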